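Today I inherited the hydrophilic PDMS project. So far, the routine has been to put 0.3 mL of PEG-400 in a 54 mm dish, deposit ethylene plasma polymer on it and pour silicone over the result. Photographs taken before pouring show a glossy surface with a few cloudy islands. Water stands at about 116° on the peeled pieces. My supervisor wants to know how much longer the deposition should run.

Deposition time can wait, because that volume makes a layer 130 μm deep. Past roughly 50 μm the skin fails, probably because its folds cannot reach the bottom for support, leaving me plain silicone. My target is 20–30 μm, which here means about 50–77 mg of PEG. I will plasma-activate and weigh a dish, flood it, and let it drain mouth downward at 35° under vacuum for an hour. Then I will reweigh it, adjusting the drainage until the residue is in range, and only then deposit the film.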